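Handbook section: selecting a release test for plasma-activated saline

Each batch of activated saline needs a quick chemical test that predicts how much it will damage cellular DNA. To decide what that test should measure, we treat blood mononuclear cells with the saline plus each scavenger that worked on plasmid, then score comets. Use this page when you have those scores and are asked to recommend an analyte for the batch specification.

1. First obtain scores for cells given each scavenger without activation of the saline, matching dose, embedding, time and temperature. Include solvent, buffer and a positive control. Plasmid cannot reveal cellular injury: carboxy-PTIO protects it, yet can leave lymphocytes around 60% damaged with or without plasma. Mistaking that for failed protection could eliminate the right analyte. Findings differ across cells and assays, some showing no harm, so test yours.
2. If a baseline exceeds buffer beyond replicate scatter, reduce the dose or contact time and retest on plasmid, because dilution may abolish scavenging. Replace compounds that cannot pass both tests.
3. Plot zero and several nonsaturating exposures from at least three independent experiments, because a high, flat line reveals reagent damage.
4. Compute protection as 1 − (rise with scavenger)/(rise with vehicle), measuring each rise from its own unexposed value. Require low, similar baselines, since a toxic compound could otherwise score perfectly.
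5. Confirm the analyte by direct measurement or an unrelated scavenger, since most have several targets. List species with missing or high controls as undetermined, so nobody drops them prematurely.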